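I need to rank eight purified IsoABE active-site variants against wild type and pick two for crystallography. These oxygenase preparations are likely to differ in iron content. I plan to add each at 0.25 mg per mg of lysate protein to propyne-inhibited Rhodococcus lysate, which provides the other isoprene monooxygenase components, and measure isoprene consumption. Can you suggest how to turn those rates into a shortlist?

Rank them by the slopes of dose curves, because rates at your single dose could put them in the wrong order. Iron-deficient wild type is already past its peak at 0.25 mg per mg, consuming isoprene more slowly than at about 0.1, which restores the uninhibited rate. Variants and better-loaded preparations might peak elsewhere or show no decline.

1. Using one lysate pool, assay every protein in duplicate at 0, 0.025, 0.1 and 0.25 mg per mg. Equalize lysate and buffer volumes, and include mock-treated lysate.

2. Subtract the zero-dose rate and identify the doses giving a proportional response. Add lower or intermediate points if a curve bends early, and higher ones if it keeps rising.

3. Fit net rate against milligrams of IsoABE over that range, then divide each slope by the wild-type slope.

4. Measure iron content and report it alongside, since a poorly loaded preparation can look like a poor catalyst.

Choose your two variants from those relative slopes, leaving every point on a plateau or decline out of the fits.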